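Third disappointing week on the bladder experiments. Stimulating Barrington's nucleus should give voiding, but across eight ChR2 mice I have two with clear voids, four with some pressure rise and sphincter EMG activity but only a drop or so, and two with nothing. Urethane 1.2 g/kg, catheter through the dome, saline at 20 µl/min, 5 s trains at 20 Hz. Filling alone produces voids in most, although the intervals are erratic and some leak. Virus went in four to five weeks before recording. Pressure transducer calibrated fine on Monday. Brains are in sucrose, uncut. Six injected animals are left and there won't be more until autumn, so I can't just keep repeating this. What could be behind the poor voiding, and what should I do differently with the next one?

My best bet is variable ChR2 expression or fiber placement, compounded by urethane. Targeting would explain the graded responses, while erratic cycles and leaking without light implicate the preparation. Cut the eight brains before using another mouse, and compare expression and fiber tips with the responses.

1. Too few Barrington's neurons may be recruited. If the two voiders have the best targeting, correct the fiber coordinates accordingly. Measure output, aiming for about 10 mW at the tip.
2. Urethane may be weakening contractions and sphincter relaxation. Suspect this if well-targeted mice also voided poorly during filling. Check your four partial responders: tonic EMG during a strong pressure rise suggests a closed outlet, whereas normal voids usually show bursting. Try 1.0 g/kg, supplementing as needed to abolish the pinch reflex, wait an hour, and maintain 37 °C.
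3. Bladder volume may be wrong at stimulation. An underfilled bladder gives only drops, while an overdistended one contracts poorly and leaks. Compare your existing trials by time since the last void, and look for climbing baseline pressure.
4. If you are targeting Crh neurons, partial responses may be real biology. Their effect depends strongly on bladder fullness, and Esr1 neurons drive sphincter relaxation and voiding more reliably under anesthesia.

With the next mouse, check the catheter for leaks, empty the bladder, and fill at 10 µl/min until you get three reasonably regular cycles. Empty it again, refill to about 70 to 80% of threshold volume, stop the pump, and stimulate. Start with your usual train, then try 10 s or 40 Hz, leaving a few minutes between trials. Measure voided and residual volumes. If reflex voids are good but light does nothing, advance the fiber in 100 µm steps if it is movable.

If targeting is good and voiding still fails in two mice, move the last four to awake testing, protocol permitting. Keep evoked pressure as an outcome too, since six of your eight already responded.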